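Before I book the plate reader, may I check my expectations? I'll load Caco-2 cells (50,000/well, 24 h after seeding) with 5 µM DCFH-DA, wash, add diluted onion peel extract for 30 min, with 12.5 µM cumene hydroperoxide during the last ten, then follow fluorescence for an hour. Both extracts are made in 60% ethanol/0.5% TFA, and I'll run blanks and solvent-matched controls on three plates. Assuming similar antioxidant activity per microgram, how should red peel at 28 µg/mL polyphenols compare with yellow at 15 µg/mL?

The signal depends on cells trapping the deacetylated probe and oxidizing it to fluorescent DCF. Onion peel polyphenols, largely quercetin and its derivatives, should slow that oxidation. At equal activity per microgram, the red extract supplies about 1.9 times the antioxidant dose of the yellow.

Toxicity could imitate protection, because damaged cells leak probe or detach. Expressed as quercetin, the doses are roughly 90 and 50 µM. Such concentrations can affect growth over a day or more, but explaining a substantial fall in fluorescence would require many cells to be damaged within about 90 minutes, which is unlikely for Caco-2. The probe is also loaded before the extract arrives, so impaired esterase activity would matter little. Ethanol and TFA should be tolerated when well diluted in buffered medium, and the solvent-matched controls account for their contribution.

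Red peel anthocyanins could also absorb some excitation or emission light. However, they are usually a minority of the polyphenols and lose much of their color near neutral pH. A few micrograms per milliliter across a few millimeters of liquid would give an absorbance of roughly a few hundredths at most. That could slightly exaggerate the red extract's advantage, but is unlikely to account for it.

Finally, inhibition levels off with dose. For illustration, on a simple saturation curve, 50% inhibition by yellow would correspond to about 65% by red, while 80% would correspond to about 88%. This narrows the gap without reversing it.

Both extracts should therefore reduce the rise in fluorescence relative to the solvent-matched peroxide control, with red peel at 28 µg/mL giving the lower signal and greater protection. Its advantage in percentage inhibition will probably be less than 1.9-fold, and will reflect the larger polyphenol dose. The plate reader can be booked as planned.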